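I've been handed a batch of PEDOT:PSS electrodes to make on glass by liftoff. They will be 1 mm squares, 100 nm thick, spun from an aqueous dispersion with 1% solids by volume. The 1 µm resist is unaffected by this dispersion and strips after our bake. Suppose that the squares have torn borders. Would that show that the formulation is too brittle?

Attack on the resist would be the usual suspect, but ours withstands this liquid. That leaves me looking at a hundredfold collapse in thickness during drying. When a coating starts well above the surrounding ledges, it probably solidifies across them, and then has to be broken however good the material is.

My 100 nm corresponds to 10 µm wet, ten times the ledge height. Torn borders might reflect that continuity, and I could reformulate a perfectly serviceable conductor.

Brittleness wouldn't be established, then. With spin-cast Nafion, limited experience points to 15–20 µm resist, about a hundredfold over the dry film, to help pads dry separately. For this polymer I can only suspect a similar benefit. I'll run 15 µm resist beside the 1 µm, matching the film thickness inside the openings, confirming that both strip, and counting damaged squares. If wall height is responsible, the same formulation should give cleaner borders in the deeper wells.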